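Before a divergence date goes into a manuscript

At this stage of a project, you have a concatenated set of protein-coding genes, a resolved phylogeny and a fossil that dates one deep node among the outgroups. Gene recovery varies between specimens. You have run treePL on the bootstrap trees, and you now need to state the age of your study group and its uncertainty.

Bootstrap trees descend from one round of assembly, alignment and filtering, so their interval omits those choices. Processing can shift relative branch lengths, and hence ages, by tens of percent without changing relationships.

1. Align at least two ways, one codon-aware, because divergent outgroups may respond disproportionately.
2. Filter each at roughly 15%, 50% and 80% of genes per sample to test completeness, keeping node-defining taxa.
3. Redo branch lengths, smoothing cross-validation and bootstrap dating, fixing the calibration to isolate processing.
4. Report the spread as a sensitivity range, since evidence is too thin to predict it.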